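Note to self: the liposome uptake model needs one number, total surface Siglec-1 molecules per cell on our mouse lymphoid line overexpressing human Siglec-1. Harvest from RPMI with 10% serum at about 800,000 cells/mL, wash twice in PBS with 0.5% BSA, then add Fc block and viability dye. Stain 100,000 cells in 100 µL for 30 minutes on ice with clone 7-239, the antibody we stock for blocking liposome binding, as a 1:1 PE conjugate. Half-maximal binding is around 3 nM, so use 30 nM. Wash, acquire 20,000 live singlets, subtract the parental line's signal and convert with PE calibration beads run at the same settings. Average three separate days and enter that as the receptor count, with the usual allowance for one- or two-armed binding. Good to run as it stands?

Too little antibody undercounts, while too much raises nonspecific binding. At 30 nM, a 3 nM half-maximum implies about 91% occupancy, a small shortfall beside the twofold allowance for valency. Depletion is unlikely, since 100 µL holds 3 pmol, or about 18 million antibodies per cell. Ice limits internalization, washing removes serum glycoproteins, and Fc block with parental subtraction handles background. The 1:1 conjugate suits the bead calibration.

That occupancy assumes an accessible epitope, however, and this clone blocks ligand binding. Its epitope may therefore overlap the sialic acid binding site, in which case sialylated glycans on the same cell could compete with it. With few such glycans, the antibody counts nearly every receptor. With many, their high local concentration can offset weak affinity, and washing cannot remove them. Siglec-1 is long enough to hold its binding site away from much of the glycocalyx, which argues against masking, but lymphoid cells typically carry long, heavily sialylated mucins, and this is not the receptor's native cell type. Nothing stated shows that the 3 nM value applies to all receptors on this line.

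Masking is thus a real risk, though not an established fact. It would give a reproducible undercount that neither parental subtraction nor three days of averaging would reveal, and the model needs the total.

Add a sialidase comparison to the first run before accepting the number. Treat both the expressing and parental lines with a broad-specificity sialidase, alongside identically incubated mock samples, confirm desialylation by loss of sialic acid lectin binding, and stain as planned. If the corrected signal is unchanged, use the original protocol. If it rises, take the three-day count from treated cells. Confidence is high in the rest of the method, while the extent of masking remains open until that comparison is made.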